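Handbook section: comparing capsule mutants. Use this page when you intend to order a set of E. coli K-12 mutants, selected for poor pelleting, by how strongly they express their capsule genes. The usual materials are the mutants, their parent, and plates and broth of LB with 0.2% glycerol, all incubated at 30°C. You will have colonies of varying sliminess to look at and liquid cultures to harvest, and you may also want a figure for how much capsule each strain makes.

Colony appearance comes from polymer accumulating on agar, whereas an expression value comes from transcripts inside harvested cells. In these mutants under these conditions, the two disagree. The slimiest strain has the lowest capsule gene expression in broth, and less slimy strains can be several times higher at 24 hours. A likely reason is that slime reflects how much of the polymer, colanic acid, is shed. Do not rank by eye.

1. Grow the mutants and parent in the medium and at the temperature used for the plates. Sample during exponential growth and at 24 hours, because strains can swap rank.

2. Test pelleting before each harvest. Spin 1 ml at 3,300 × g for 10 minutes and compare mid-depth turbidity with starting turbidity, alongside the parent. Attached polymer keeps these cells suspended, markedly so at 24 hours, and pouring off the liquid loses them.

3. If a culture clears and pellets like the parent, harvest with at least that spin. Otherwise, keep the liquid, try a harder, longer spin, and verify recovery, since even 15,000 × g for 30 minutes can leave cells behind.

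4. Measure the capsule gene wza by quantitative reverse-transcription PCR (RT-qPCR). Subtract the 16S rRNA threshold cycle from that of wza to correct for input, then subtract the parent's corresponding difference to obtain ΔΔCt. With efficient primers, relative expression is 2^(−ΔΔCt).

5. If you need polymer amounts, measure them separately, because large transcript differences can accompany small polymer differences. Boil whole culture for 15 minutes, clarify, digest nucleic acids and protein, and dialyze. Assay fucose, one of the polymer's sugars, against standards with sulfuric acid and cysteine at 400 nm.

6. For shed polymer, spin an unboiled aliquot at 15,000 × g for 30 minutes and process only the clear top zone. Avoid 0.45 µm filters, which retain the polymer.

File the RT-qPCR order for each time point as the expression ranking.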